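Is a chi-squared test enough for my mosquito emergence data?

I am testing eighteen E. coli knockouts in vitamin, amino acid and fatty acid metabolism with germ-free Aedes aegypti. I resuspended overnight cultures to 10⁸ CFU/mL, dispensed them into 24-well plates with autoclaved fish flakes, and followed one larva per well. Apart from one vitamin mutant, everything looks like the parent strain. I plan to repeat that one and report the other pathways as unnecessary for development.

Best answer: No statistical test can justify "unnecessary" from these plates. Repeat all eighteen from about 10³ CFU/mL.

Your larvae began life surrounded by edible cells that had grown in rich medium, and those probably supplied what some mutants cannot produce on fish flakes. At that density, a strain can match its parent even though something like a third to a half of its larvae would fail to reach adulthood from a small inoculum. Following up only your vitamin mutant would leave such strains undiscovered.

Begin with the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Include bacteria-free wells, and use the vitamin mutant as a provisional defective control. Go above 10³ only as far as needed for the parent to give reliable development.

To prepare each strain, wash it and adjust it to 10⁹ CFU/mL. Make two successive hundredfold dilutions in sterile water to reach 10⁵. Multiply target density by final volume and divide by stock density to get the amount to add, which is 400 µL in a final 40 mL for 10³. Plate some to verify it. Give all wells the same ration, and run 10⁸ alongside to see whether it rescues any defects.

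As the larvae grow, count CFU in the water on several days and in washed larvae, including fourth instars. Don't assume colonization, because it can differ between setups. Record emergence, stalled larvae, dead pupae and development time. Repeat independently, then analyze emergence with a binomial mixed model, using experiment as a random effect, plus flask if larvae ever share one.

Poor development with normal counts suggests a metabolic contribution, which complementation should confirm. Poor development with low counts needs intermediate doses, and a strain unable to multiply in the water cannot be judged from a low start at all.

Direct evidence for this masking is confined to fatty acid breakdown, so your two doses will be the test of whether it affects your other pathways.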